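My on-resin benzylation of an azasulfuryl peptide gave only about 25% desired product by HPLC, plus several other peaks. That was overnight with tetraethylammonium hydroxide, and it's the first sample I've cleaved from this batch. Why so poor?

Since this is your first cleavage, the peptide may already have been impure. If you coupled an azasulfurylglycine tripeptide acid with its sulfonyl-bound hydrazide NH unprotected, my best bet is that it broke apart on activation, attaching only its N-terminal residue. Otherwise, suspect incomplete and double benzylation. Cleave 5 mg of unalkylated resin, if you kept any, and compare both crudes by LC-MS.

That deletion would appear in both, lighter than the unalkylated peptide by 94 Da plus the block's C-terminal residue. If so, rebuild with Fmoc on that nitrogen and Alloc on the N-terminus. Couple with DIC/HOBt, cap, then remove Fmoc and benzylate.

Leftover starting material, 90 Da below the product, means incomplete reaction. Swell the resin in DMF and try fresh base and benzyl bromide, three equivalents each, overnight. Check before repeating.

A peak 90 Da above the product means overalkylation, while a second peak at the product mass suggests a regioisomer or epimer. Shorten the reaction and use about one equivalent of base.

Other short peptides in both samples point to assembly or cleavage. Recouple at the failed step next time, or, if the masses fit breakage at the sulfamide, try a one-hour cleavage. Fragments appearing only after alkylation suggest base damage, so switch to the phosphazene BTPP in dry THF. Hydroxide can also strip Fmoc, allowing amine benzylation, and cleave ester linkers, so check that your protection and resin are compatible.

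Run trials on 20 mg portions, and inject benzyl bromide and benzyl alcohol standards so you don't count residues as peptide. If selectivity stays poor, benzylate the building block in solution and purify it before coupling, which also avoids the deletion.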